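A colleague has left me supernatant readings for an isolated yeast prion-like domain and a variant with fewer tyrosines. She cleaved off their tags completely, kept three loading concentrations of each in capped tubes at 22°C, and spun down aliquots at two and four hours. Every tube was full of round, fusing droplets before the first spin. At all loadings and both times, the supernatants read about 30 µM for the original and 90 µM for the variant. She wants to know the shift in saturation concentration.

Droplets were already present in every tube, including the variant's. Short incubations cause trouble when the argument rests on clear samples, since weak prion-like constructs may need 10–12 hours after cleavage to start separating. In that case I would seal everything and compare at a shared time of 12 hours or later. Here nothing is waiting to nucleate, and the supernatants are steady and independent of loading, which supports equilibrium. I will take the readings directly as saturation concentrations and report a roughly threefold increase, from 30 to 90 µM, under her conditions.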